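An enzymologist who sees no product naturally assumes that the enzyme is inactive. Yet in hot cell extract, a carboxylase's product can split apart almost as soon as it forms. The released acid is invisible to the usual detector, so a working enzyme looks dead.

A microscopist may likewise trust that purified single ribosomes stay single. In some bacteria, that fraction proves rich in pairs when imaged, probably because a linking protein captures partners after purification. Both instruments report what the sample has become along the way.

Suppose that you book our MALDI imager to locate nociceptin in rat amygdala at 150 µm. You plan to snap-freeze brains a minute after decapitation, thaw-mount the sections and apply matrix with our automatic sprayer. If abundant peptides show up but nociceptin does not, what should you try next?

Before adjusting the sprayer, consider what else is in the sample with your target. Anything capable of altering it will do so whenever conditions permit. Nociceptin, like the carboxylase product, can be destroyed before detection, while peptidases, like the linking protein, come through preparation still functional. They cut until the brain freezes and probably resume on the slide. A blank image could therefore lead you to report absence where the peptide was present.

We recommend starting again with fresh brains, because even prompt snap-freezing does not preserve labile neuropeptides. Have the conductive heat stabilizer at 95 °C beforehand. Load the whole, unfrozen brain, evacuate the holder, and start the structure-preserving program within one minute of decapitation. Finish the cycle, then freeze and store at −80 °C. This reveals nociceptin and raises many intact peptide signals roughly two- to sixfold. You will see slight flattening and small voids, which are acceptable at your resolution.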